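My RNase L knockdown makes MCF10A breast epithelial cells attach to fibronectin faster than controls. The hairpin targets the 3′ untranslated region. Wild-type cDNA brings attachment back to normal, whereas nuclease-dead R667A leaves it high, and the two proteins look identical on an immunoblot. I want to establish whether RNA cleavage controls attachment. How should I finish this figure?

A mutant's phenotype reflects everything its substitution changes, including shape and partner binding. R667A can therefore be well expressed and fail to rescue even when cleavage is unnecessary.

Add Y312A, which inactivates RNase L by changing a single contact with its activator, 2-5A, outside the nuclease domain. K240N/K274N is optional, but should not replace it, since that double change may disturb more than activation. Also add residues 1–335, which preserve the interaction domain and lack the nuclease.

Express all variants at matched levels in your knockdown. Measure ribosomal RNA cleavage after 2-5A transfection in cells lacking endogenous activity, and ideally in your MCF10A lines too. Then list cleavage beside attachment for each construct.

If Y312A is inactive yet normalizes attachment, cleavage is probably dispensable despite R667A. One rescuing mutant is thin evidence, because the assay can miss weak or selective cleavage, so seek confirmation with the fragment in knockout cells. If every inactive variant fails, call a cleavage requirement plausible but unproven. With R667A alone, report the question as unresolved.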